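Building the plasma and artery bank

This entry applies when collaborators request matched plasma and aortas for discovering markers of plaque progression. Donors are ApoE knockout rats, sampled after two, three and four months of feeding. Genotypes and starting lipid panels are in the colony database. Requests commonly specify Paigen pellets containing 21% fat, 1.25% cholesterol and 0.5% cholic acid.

A schedule approved as requested would count on donors that could all die within fourteen days.

1. Decline those pellets. Knockouts can succumb suddenly, apparently to lung edema, despite months of tolerance in wild types.
2. Default to chow, which already yields mild root lesions in six-month-olds.
3. Before promising heavier disease, test a milder feed in a few knockouts for four weeks minimum. Outcomes conflict across facilities, so survival needs confirming here.
4. Observe at least twice daily and euthanize for respiratory distress, because weight gives no dependable warning.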